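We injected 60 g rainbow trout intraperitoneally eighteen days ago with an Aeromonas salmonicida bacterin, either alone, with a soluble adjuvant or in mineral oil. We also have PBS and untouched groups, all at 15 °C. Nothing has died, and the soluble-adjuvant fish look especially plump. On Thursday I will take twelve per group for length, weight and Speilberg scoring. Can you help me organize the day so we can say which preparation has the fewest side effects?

Those plump fish may be holding fluid, which raises condition factor (100 × weight in g / fork length in cm³) without raising lesion scores. Set up three stations.

At the first, measure each fish and record distension. Slit the belly, missing the injection site, and note fluid and residual vaccine separately.

The second matters most. Besides Speilberg, assign separate pigmentation and adhesion grades from 0 to 3, meaning none, single, moderate and extensive. Examine the fat beneath the puncture. Bacterin alone can often pigment it without adhesions, and Speilberg overlooks pigment below grade 5.

At the third, fix every fish's injection site with fat, anterior kidney, heart, spleen and liver. Order hematoxylin and eosin, and martius scarlet blue to reveal fibrin. Deposits within vessels suggest thrombosis, but the link to vaccination is unproven, so read your control slides alongside.

Repeat at week ten, when oil-associated pigment may have increased. Test each score per date with Kruskal–Wallis and Dunn's tests, and present all findings as affected/examined.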